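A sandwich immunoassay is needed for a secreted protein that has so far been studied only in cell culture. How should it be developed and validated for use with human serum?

I would develop it in serum from the outset, since detecting the native protein there is the main hurdle.

1. Confirm its presence and circulating forms by immunoprecipitation, mass spectrometry and native PAGE, since assembly may differ from culture.
2. Screen antibody pairs against distinct epitopes, then titrate capture (1 to 4 µg/mL) and detection (0.1 to 1 µg/mL). Such pairs also count monomers, so if you need only active oligomers, try one monoclonal for both capture and detection, verifying selectivity on size-fractionated serum.
3. Calibrate with mammalian-expressed protein in a serum-like diluent containing heterophile blocker.
4. Establish specificity using knockout medium, immunodepleted serum and related proteins.
5. Require parallel dilution of endogenous protein, 80 to 120% spike recovery and CVs below 20%.
6. Determine quantification limits, hook effect, freeze-thaw stability and interference from haemolysis and lipaemia.
7. Compare serum with plasma to detect platelet release, and bank control pools.

If ELISA is too insensitive, try electrochemiluminescence or Simoa.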